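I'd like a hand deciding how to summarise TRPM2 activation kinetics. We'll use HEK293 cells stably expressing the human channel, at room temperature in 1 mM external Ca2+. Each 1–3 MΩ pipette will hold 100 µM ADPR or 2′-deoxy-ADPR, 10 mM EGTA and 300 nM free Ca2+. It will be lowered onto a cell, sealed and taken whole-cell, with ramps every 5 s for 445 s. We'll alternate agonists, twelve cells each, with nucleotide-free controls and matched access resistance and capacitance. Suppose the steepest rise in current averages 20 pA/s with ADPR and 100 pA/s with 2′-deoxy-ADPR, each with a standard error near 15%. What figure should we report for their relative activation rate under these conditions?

With access resistance and capacitance matched, nucleotide delivery and cell size should be comparable, so the ratio of maximum slopes is a sensible summary.

TRPM2 is Ca2+-sensitive, so could nucleotide leaking from the approaching pipette bias it by releasing stored Ca2+ through P2Y receptors? That would need a Ca2+ rise that differed between agonists and lasted into the rising phase of the current. The leak is brief, is diluted in the bath and stops at sealing. After break-in, 10 mM EGTA pulls bulk Ca2+ towards 300 nM as the agonist diffuses in, so an earlier transient is very unlikely to account for a difference this large.

The ratio is 100/20 = 5. Two independent 15% standard errors combine in quadrature to about 21%, giving a rough 95% confidence interval of 3 to 8. Give both mean slopes, with twelve cells each, and report that at 100 µM under these conditions, 2′-deoxy-ADPR activates the current about five times as fast as ADPR (5 ± 1, ratio ± SE).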